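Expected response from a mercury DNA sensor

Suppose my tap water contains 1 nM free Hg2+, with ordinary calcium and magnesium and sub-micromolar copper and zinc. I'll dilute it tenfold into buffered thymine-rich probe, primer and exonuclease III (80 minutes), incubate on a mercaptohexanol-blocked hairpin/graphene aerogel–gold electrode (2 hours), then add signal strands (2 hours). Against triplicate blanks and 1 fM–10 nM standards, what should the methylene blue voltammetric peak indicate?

In this design, Hg2+ bridges thymine mismatches between probe and primer, creating a duplex that exonuclease III can digest. The released DNA opens electrode-bound hairpins, which capture the methylene blue strands, so more mercury should give a larger peak. Tenfold dilution brings the sample to 100 pM, two orders of magnitude below the top standard.

If the answer were wrong despite clean blanks and a good calibration, the likeliest culprit would be something present only in the tap water. Other metals are obvious candidates, since they greatly outnumber mercury. However, calcium and magnesium mainly associate with the phosphate backbone and cannot substitute in the thymine–Hg–thymine bridge. After dilution they contribute roughly 0.1 mM, small beside the millimolar magnesium normally supplied for the enzyme. Copper and zinc fall below 100 nM, whereas appreciable enzyme inhibition or duplex disruption would generally need micromolar levels or more. Neither a false signal nor substantial masking is likely.

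Another step hidden from the standards is loss of mercury to container walls or organic ligands before the reaction. The stated 1 nM is already free Hg2+, however, and prompt dilution into excess thymine-rich probe leaves little opportunity for loss. Because the calibration spans seven decades and is presumably logarithmic, even a twofold loss would move the peak only 0.3 of a decade. That would matter for precise quantification, which a spiked aliquot could check, but it would not erase the response.

The methylene blue peak should therefore be clearly above the blank and close to that of a 100 pM standard, taking standards as final reaction concentrations. Multiplying by ten gives about 1 nM Hg2+ in the tap water. If the standards undergo the same tenfold dilution, the sample should simply match the nominal 1 nM standard.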